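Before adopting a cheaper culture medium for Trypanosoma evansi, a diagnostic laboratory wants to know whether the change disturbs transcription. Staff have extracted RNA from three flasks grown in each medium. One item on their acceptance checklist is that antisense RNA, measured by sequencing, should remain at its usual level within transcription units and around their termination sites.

The design follows from what contributes reads to a window. Suppose it contains P units of polyadenylated antisense and N units lacking tails. Ideally, oligo(dT) selection sees P, while rRNA depletion sees P + N.

Take P = 1 and N = 49. Quadrupling P gives a fourfold change after selection but only 53/50 after depletion. Doubling N gives no change after selection but 99/50 after depletion. Either library alone could wrongly pass the medium.

This model is simplified, and the actual processing is unknown, but it fits the close relative T. brucei. There, depleted libraries carry 10–100 times more baseline antisense and reveal the broad effect of losing histone H4v, whereas the local peaks from losing base J need poly(A) selection.

Consequently, make both stranded libraries from every flask, using random priming for the depleted one. Express antisense in 5 kb windows per million mapped reads, and calculate new medium over old separately for each. Examine both unit ends and interiors. Transfer to T. evansi is uncertain, so also compare the two old-medium baselines.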